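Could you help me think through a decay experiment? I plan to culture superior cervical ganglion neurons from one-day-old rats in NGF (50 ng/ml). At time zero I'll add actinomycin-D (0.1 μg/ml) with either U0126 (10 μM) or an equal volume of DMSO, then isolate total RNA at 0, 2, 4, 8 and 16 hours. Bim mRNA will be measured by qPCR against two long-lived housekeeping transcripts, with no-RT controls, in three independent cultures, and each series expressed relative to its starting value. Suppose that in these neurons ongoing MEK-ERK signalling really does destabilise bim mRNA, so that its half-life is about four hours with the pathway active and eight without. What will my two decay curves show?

Because both drugs go in together, the comparison depends on U0126 working while transcription is blocked. Could actinomycin-D prevent that? It intercalates into DNA, whereas U0126 binds MEK directly and lowers ERK phosphorylation within minutes to tens of minutes, without any new RNA being made. To hide the effect, actinomycin-D would have to shut down ERK itself or rapidly deplete the factor linking ERK to decay. There is no particular reason to expect either, and both arms receive the same dose.

You should therefore see two roughly exponential curves, with the U0126 curve falling more slowly. At 0, 2, 4, 8 and 16 hours, the DMSO cultures should retain about 100, 71, 50, 25 and 6% of their starting bim mRNA. The U0126 cultures should retain about 100, 84, 71, 50 and 25%.

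On a semilog plot, these become straight lines with decay constants of about 0.17 and 0.087 per hour. The gap will be clearest at 8 and 16 hours, where it amounts to roughly one and two qPCR cycles.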